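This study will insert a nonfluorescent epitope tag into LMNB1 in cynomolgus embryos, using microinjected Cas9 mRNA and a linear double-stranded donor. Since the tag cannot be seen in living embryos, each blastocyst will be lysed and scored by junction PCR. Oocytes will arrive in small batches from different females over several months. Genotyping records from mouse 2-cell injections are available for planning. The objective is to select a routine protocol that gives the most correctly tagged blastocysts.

**Injection stage.** Zygote injection will be the reference condition. The mouse records will not determine timing, because the roughly twofold benefit of 2-cell injection in mice reverses in cynomolgus embryos. Insertion is much less frequent at two cells and least frequent at four, despite the approach of genome activation. Scoring by PCR does not alter this reasoning.

**Delivery.** We will inspect embryos from about six hours after sperm injection and inject 1–3 pl once both pronuclei are visible. All mixtures will contain 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor with homology arms of about 800 bases.

**Allocation.** Each batch will be randomly divided between two arms, both receiving 100 ng/µl CasRx mRNA. One will receive three or four guides against POLQ transcripts at 50 ng/µl each, and the other will receive matched control guides. Lowering POLQ should reduce microhomology-mediated end joining and leave more breaks available for homology-directed repair. We will run at least three batches.

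**Verification.** Embryos set aside in advance will be used to confirm knockdown by quantitative RT-PCR. A blastocyst will count as positive only after both junctions have been sequenced.

**Analysis.** The primary outcome will be positive blastocysts divided by injected embryos, excluding only those set aside. Arrested embryos will stay in the denominator so that toxicity counts against a treatment. We will calculate the difference between arms within each batch, then report those differences and their mean.

**Decision and limits.** Knockdown will be adopted if it consistently improves this outcome. Later injection will be adopted only if it outperforms a concurrent zygote arm. The stage ranking is thinly supported, the best hour within the zygote stage is unknown, and Cas9 protein or other donors may behave differently. Our conclusions will cover cultured embryos and will not establish genomic safety.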